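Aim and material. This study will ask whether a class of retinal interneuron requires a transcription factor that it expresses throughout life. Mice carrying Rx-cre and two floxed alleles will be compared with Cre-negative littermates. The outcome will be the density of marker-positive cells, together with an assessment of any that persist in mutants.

A retina-wide mean is the customary analysis, and we will use it only to show overall loss. In one Rx-cre Nfia colony, deletion is most complete nasally, and leftover AII amacrine cells still contain NFIA. We will therefore orient every retina and stain persisting cells for our factor before interpreting them. Double-positive density will be expressed relative to the same region in controls. If dorsal and ventral values exceed nasal ones, we will first try counting protein-depleted nasal fields separately against equivalent control positions.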